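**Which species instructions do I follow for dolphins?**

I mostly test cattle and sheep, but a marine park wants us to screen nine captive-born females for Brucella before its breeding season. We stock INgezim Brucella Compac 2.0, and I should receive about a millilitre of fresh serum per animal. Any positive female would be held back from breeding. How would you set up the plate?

The natural first move is to borrow the 1:5 or 1:10 you use for livestock, but either could sideline a healthy female. Among zoo dolphins considered clear of brucellosis, about one in four crosses the 40% line at 1:5, which would be roughly two of your nine. Even 1:10 catches about one in fifteen. Cross-reacting material in the serum is one candidate explanation. Traces of real antibody are another, though harder to credit in animals with clean records and no wild contact.

Make the final dilution 1:20 by adding 5 µL serum to 95 µL diluent. That gets rid of the false alarms, and culture-positive striped dolphins still test positive. Stop there, as 1:40 can hide an infection.

Read at 450 nm, then use the optical densities to get percent inhibition: 100 × [1 − (sample OD / negative control OD)]. Note each serum's condition and freeze the leftovers for retesting. Tell the park that this is an interim setting whose miss rate is only roughly known, and score all nine at 1:20 against 40%.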